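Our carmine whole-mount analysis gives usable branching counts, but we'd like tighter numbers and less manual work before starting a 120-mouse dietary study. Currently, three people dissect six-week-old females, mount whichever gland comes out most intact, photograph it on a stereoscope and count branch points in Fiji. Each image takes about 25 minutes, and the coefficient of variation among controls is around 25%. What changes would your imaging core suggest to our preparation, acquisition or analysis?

Standardize which gland you take first. Thoracic and inguinal glands differ in size and branching, so mounting whichever survives best adds anatomical variation. Always use the fourth inguinal gland from the same side, with its partner as backup. Have everyone practice removing it whole, spread it to its natural dimensions, and fix overnight in Carnoy's before staining and clearing in batches balanced across diets.

Six weeks is mid-puberty, so collect within a day or two of the same age and record weight, vaginal opening and estrous stage. Diet may shift these, so be careful about adjusting them away. Spread littermates across diets and dissectors across groups, and account for cage in the analysis.

Image the entire gland in transmitted light with fixed magnification and exposure, a scale calibration and flat-field correction. In Fiji, write a macro that takes the green channel, subtracts background, thresholds and skeletonizes, leaving only lymph node masking and cleanup to a blinded operator. Sholl analysis or Analyze Skeleton should then take a few minutes per image. Overlapping ducts create false junctions, so validate against about 15 manual counts, and try ilastik if thresholding struggles. Report ductal area and extension alongside branch density.

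Before starting, have all three people score the same ten images, then pilot the revised protocol on eight controls. Some of that 25% is biological, so use the pilot to check your group sizes.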